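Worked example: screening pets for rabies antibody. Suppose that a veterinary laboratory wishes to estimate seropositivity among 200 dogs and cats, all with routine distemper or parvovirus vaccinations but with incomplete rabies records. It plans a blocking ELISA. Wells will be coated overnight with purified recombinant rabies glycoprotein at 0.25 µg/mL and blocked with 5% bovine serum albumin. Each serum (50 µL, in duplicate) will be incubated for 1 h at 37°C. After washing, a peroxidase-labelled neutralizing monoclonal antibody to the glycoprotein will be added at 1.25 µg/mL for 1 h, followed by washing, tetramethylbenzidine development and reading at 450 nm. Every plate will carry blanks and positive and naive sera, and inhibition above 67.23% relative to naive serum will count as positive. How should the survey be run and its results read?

I picture a serum antibody arriving in the well and spending an hour exploring immobilized rabies glycoprotein. If it binds at or near the monoclonal's site and stays through washing, less peroxidase is retained and the well is paler.

Could an antibody raised by distemper or parvovirus vaccination do that? It would have to bind an unrelated protein tightly, in the right place, and exclude about two-thirds of the label. Parvovirus capsid and distemper surface proteins have no meaningful antigenic relationship to rabies glycoprotein, so I dismiss this as a significant source of positives. Antibodies against vaccine-derived bovine albumin might bind the blocker, but they would not cover the monoclonal's site.

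Next, my bound antibody must last through another hour beside a competitor. Weak binders may leave, but mature vaccine-induced IgG, often holding on with both arms, should largely stay. I would expect losses to matter mainly near the cutoff.

I would run the survey as planned, keeping incubation times consistent and wells wet between steps. Using blank-corrected duplicate means, I would calculate inhibition as 100 × (1 − sample absorbance/naive absorbance), accepting plates with strong naive signal and clear positive-control inhibition. Values above 67.23% count as positive, with borderline or discordant samples repeated. I would report positives out of 200, and by species, with a 95% interval of roughly ±7 percentage points at widest overall. Positives indicate rabies antibody, most likely from vaccination, while negatives may be unvaccinated or have waned responses.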